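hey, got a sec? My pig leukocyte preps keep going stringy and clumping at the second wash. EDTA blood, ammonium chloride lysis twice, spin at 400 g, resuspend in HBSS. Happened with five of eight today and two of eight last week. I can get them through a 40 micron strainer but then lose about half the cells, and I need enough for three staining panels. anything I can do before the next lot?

Stringy clumps are most likely DNA from damaged cells, and the double lysis is the first suspect. Try one round in ten volumes of fresh lysis buffer for five to ten minutes at room temperature, diluting as soon as it clears. Repeat for two or three minutes only if the pellet is really red, since a pink one is fine for staining.

Also check whether your HBSS contains calcium and magnesium. As the EDTA washes out, these let platelets and neutrophils stick together and leftover plasma clot. Wash in cold calcium and magnesium free HBSS with 2 mM EDTA and 0.5% BSA. Spin at 300 g for five minutes, flick the pellet loose before adding buffer, and stagger the eight samples so none sits in lysis buffer or as a pellet.

If strings still form, give them DNase I at 100 µg/mL for 10 to 15 minutes at room temperature before straining. Use buffer with calcium and magnesium and no EDTA for that step, or it won't work. If the strings dissolve, it was DNA. If they persist, suspect fibrin or platelets, and check the original tubes for small clots. If gentler lysis doesn't help and the blood waits several hours, try a freshly drawn tube alongside, since neutrophils can start dying even in the fridge.

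If yield is still tight, stain 100 µL of whole blood per panel and lyse afterwards, which avoids most of the handling.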